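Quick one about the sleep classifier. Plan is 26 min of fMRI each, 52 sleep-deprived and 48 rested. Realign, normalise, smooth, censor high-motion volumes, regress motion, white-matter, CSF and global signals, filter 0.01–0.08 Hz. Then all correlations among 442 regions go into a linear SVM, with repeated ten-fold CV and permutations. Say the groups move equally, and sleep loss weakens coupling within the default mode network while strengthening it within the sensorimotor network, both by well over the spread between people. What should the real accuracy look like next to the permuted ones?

A linear SVM benefits from many features shifting consistently between groups. With 442 regions, the default mode and sensorimotor networks each contain dozens of regions, so the stated effects should involve roughly a few thousand of the 97,461 connections. Those connections are correlated and do not each supply independent evidence, but shifts well beyond the between-person spread still create a strong direction of separation. Noise in the remaining connections is unlikely to bury it, and equal movement removes the most obvious competing explanation.

Global signal regression deserves consideration because it shifts correlations throughout the brain, and sleep loss can change the global signal itself. To erase the separation, however, it would have to absorb nearly all of both effects. It mainly removes fluctuations shared across the brain, whereas these changes are network-specific and opposite in sign. It could shrink one, enlarge the other or introduce differences elsewhere, but the contrast between the networks should survive. Repeating the analysis without it would chiefly inform the interpretation of the weights.

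Leakage could also inflate accuracy, but the listed preprocessing works within each participant and uses no labels. With one connectivity vector per person, and any scaling or tuning confined to training folds, there is no evident route for it.

The real accuracy should therefore be high, roughly 90% or better and possibly close to perfect. Permuted accuracies should centre near 50%, with most falling between roughly 40% and 60%, and the real value should lie beyond essentially all of them. If none of 1,000 permutations of the full cross-validation procedure matches it, the p-value is about 0.001.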